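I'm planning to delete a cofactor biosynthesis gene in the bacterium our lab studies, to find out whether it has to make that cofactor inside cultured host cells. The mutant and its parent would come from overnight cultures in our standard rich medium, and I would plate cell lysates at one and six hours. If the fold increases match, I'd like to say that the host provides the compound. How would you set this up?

I would vary how you grow the inoculum, because that alone can change the answer. Listeria mutants unable to make menaquinone multiply normally for hours in mouse macrophages after rich broth, yet are impaired after menaquinone-limited preculture. They probably bring enough from the broth for a few doublings. Whether your organism behaves similarly needs a direct comparison.

First titrate the cofactor in defined medium to find a dose that restricts the mutant but yields enough live cells. Then prepare both strains three ways: in rich medium, in defined medium with plenty of cofactor, and in the same medium at the restricting dose. Infect with equal viable numbers, giving half the wells supplemental cofactor. Divide each six-hour count by its one-hour intracellular count, so that weak entry isn't scored as weak replication.

If the mutant fails even after plentiful cofactor, or supplementation does nothing, look into the medium, starvation injury, delivery or a missing pathway intermediate. If limited cells keep pace too, host supply is worth pursuing. If only the limited mutant falters and supplementation restores it, drop that claim and report a requirement that depends on earlier supply.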